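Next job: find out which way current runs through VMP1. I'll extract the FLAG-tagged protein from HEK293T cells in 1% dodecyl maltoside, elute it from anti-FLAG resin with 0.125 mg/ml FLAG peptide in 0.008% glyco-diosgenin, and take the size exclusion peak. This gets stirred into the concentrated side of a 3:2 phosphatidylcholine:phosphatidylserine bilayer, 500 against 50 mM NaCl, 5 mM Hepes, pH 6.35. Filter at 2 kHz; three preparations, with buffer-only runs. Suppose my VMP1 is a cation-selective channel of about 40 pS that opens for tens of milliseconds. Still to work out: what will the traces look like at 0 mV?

Your buffer-only runs lack anything that travels with the protein, so it is fair to ask whether FLAG peptide or the tag could produce the currents. The eluate contains roughly 120 µM peptide, but at about 1 kDa it separates well from a protein-detergent complex on size exclusion, and the chamber dilutes it further. It is also short, hydrophilic and negatively charged, making it a poor candidate for entering a bilayer rich in phosphatidylserine. The attached tag is equally unsuited to forming pores. Neither is a credible source of repeated, uniform openings.

Detergent also differs somewhat, because the protein brings its own micelle. However, a few microlitres in a roughly 1 mL chamber puts glyco-diosgenin far below its critical micelle concentration. Detergent damage would usually give irregular leaks and bursts, which you could distinguish from a consistent conductance level.

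The remaining comparison is between the amplifier's zero and the true membrane voltage. Bare silver chloride electrodes in these two solutions would differ by roughly 55 mV, enough to change the amplitude substantially. The usual KCl agar bridges reduce this to a few millivolts, so with those the prediction holds.

The tenfold gradient gives a sodium equilibrium potential of roughly −54 mV after allowing for activities, measured on the concentrated side relative to the dilute side. At 0 mV, you should therefore see rectangular steps of about 2 pA (40 pS × 54 mV), lasting tens of milliseconds, as sodium flows from the 500 mM side to the 50 mM side. They will be upward if you define that direction as positive, and smaller if chloride also permeates. A 2 kHz filter has a rise time near 0.2 ms, so openings will be well resolved on a quiet bilayer. Multiple channels will give stacked steps, while buffer-only traces should stay flat.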